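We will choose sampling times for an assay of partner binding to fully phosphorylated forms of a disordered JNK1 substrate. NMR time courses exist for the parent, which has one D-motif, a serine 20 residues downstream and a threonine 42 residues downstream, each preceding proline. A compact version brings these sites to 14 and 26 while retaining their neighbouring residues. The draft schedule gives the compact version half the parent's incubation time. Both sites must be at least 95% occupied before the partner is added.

The far site is a threonine, and it keeps its flanks in the compact version. For JNK1, these features largely set the rate between about 13 and 43 residues downstream. Moving it closer will probably gain little, so halving the incubation could leave incomplete phosphorylation that is misread as altered binding.

We will assign peaks with single alanine mutants, fit each site to p(t) = 1 − exp(−kt), and check for lags and near-completion. Both constructs will provisionally receive the parent's incubation of 3/k_slow. At an unchanged rate, half that time would give only about 78% occupancy.

If faster completion is needed and the binding question permits it, we will replace threonine with serine or use more efficient flanks, then refit. No site will be moved upstream, where reaction is strongly suppressed.

The weak distance dependence is known chiefly from one scaffold and is not consistent across labs. The operator must therefore measure k_slow for the compact version and confirm occupancy in both samples before adding the partner.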